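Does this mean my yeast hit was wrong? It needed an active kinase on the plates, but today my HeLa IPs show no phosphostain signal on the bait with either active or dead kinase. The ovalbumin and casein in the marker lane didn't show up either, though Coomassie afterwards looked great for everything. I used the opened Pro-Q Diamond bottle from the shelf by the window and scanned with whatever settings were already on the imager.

No, this gel says nothing about your yeast hit. Ovalbumin and casein are phosphoproteins, so their absence means the staining or scan failed.

Check the imager first: Pro-Q Diamond needs roughly 532 to 560 nm excitation and 580 nm emission, so try Cy3 settings. If those were already selected, suspect light-damaged stain and replace it.

Test marker alone before spending more IP. Fix thoroughly in 50% methanol and 10% acetic acid, wash well in water, then stain and destain in the dark. You need a new gel because Coomassie quenches fluorescence.

Once the standards show, repeat the IPs with phosphatase inhibitors. If the bait stays blank, try a Phos-tag western or mass spectrometry, since the stain can miss low-occupancy sites.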